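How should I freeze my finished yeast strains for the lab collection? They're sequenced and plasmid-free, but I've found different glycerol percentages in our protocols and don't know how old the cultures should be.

Freeze them in 15% final glycerol at −80°C, using a fresh overnight culture. Anything from 15 to 25% works well, and some of the disagreement between protocols may just be stock versus final concentration.

- Inoculate 3 to 5 ml of YPD from the exact clone you sequenced, and shake at 30°C for 16 to 24 hours, to late log or early stationary phase. Use the permissive temperature for sensitive strains. No selection is needed.
- Mix 700 µl of culture with 300 µl of sterile 50% glycerol in a screw-cap cryovial. Equal volumes of culture and 30% glycerol work too.
- Mix thoroughly and put the vials straight into the freezer before the cells settle. You don't need liquid nitrogen or controlled cooling.
- Make a working vial and a backup, ideally in separate freezers. Record the strain number, genotype, mating type, parent, date and location of the sequencing data.

If the strains are already on fresh plates, you can instead suspend a generous loopful from a two-day-old patch in 1 ml of 15% glycerol, which is handy for large batches.

To revive one, scrape a little from the frozen surface onto YPD without letting the vial thaw. Test each stock this way before discarding your plates, and streak on YP glycerol too, to confirm you haven't banked a petite.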